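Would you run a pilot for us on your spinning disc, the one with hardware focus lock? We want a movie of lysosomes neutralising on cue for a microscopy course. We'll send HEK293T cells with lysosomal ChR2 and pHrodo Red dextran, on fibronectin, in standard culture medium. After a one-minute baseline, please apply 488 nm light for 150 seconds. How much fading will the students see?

Focus drift is what usually spoils movies of such small objects, but the lock handles that.

I'm less comfortable with forecasting a net change from only one of two opposing flows. When a channel and a pump share a membrane, opening one can stimulate the other, and the stimulated flow may win.

Your medium leaves V-ATPase active, and under those conditions ChR2 makes HEK293T lysosomes more acidic, probably because outgoing cations lighten the pump's electrical load. The students would see spots brighten while being told that acid was escaping.

ChR2's ability to carry protons yields alkalinisation only once V-ATPase is blocked. For a drug-free demonstration, send cells coexpressing lysosomal NpHR3.0, which pumps chloride, and lysosomal pHluorin instead. I'll stimulate at 594 nm and film under dim 488 nm light, alongside a control without opsin. This reporter brightens as pH rises, so expect spots to light up over one to three minutes. Caption it as rising pH, since claiming neutrality would need calibration.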